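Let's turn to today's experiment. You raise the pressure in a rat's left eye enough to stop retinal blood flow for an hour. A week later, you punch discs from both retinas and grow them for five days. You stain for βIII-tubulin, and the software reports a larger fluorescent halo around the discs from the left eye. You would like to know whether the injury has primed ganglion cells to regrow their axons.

Add a GFAP stain, and accept a fiber as an axon only if it is tubulin-positive and GFAP-negative. Why does that matter so much? Müller cells and astrocytes crawl out of these discs, more of them do so after ischemia, and some carry βIII-tubulin. Your halo can expand without gaining a single axon.

Now have a friend code the slides. Draw a ring 200 µm beyond the tissue edge, and count the thin, unbroken axons crossing it, all the way around. Check GFAP even out there, because glia may reach that far. Could you just look for nuclei? No, because long glial processes often show none. And please don't erase every GFAP-positive pixel. Axons like to travel along glia, so you would erase them too. Separate the two in confocal sections.

Average five to eight attached discs per retina, and compare left with right within each rat. Report glial spread separately. You may still find more axons, and that would be real regrowth in culture, though it wouldn't establish regeneration in the living eye.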